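An isolated lymph vessel pulses more slowly when sorbitol replaces glucose in its bath, even with total solute concentration unchanged. Metabolism of the supposedly inert substitute may be why, though that explanation has not been tested.

Likewise, an enzyme assay that relies on a dye glowing inside a molecular cage goes dim with routine amounts of the solvent DMSO, which crowds the dye out. Both backgrounds are abundant enough to become participants.

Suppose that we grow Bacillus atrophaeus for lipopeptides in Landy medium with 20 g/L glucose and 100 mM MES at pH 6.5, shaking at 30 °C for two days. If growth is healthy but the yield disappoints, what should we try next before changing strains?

Look for a plentiful ingredient that is never varied, because its side effects will pass for properties of the system.

| System | Background | What falls |
|---|---|---|
| Vessel | Sorbitol | Pulse rate |
| Assay | DMSO | Fluorescence |
| Culture | MES | Possibly yield |

The mechanisms need not match, but a capable strain could be abandoned.

In B. subtilis, 100 mM MES can give about sixfold less mycosubtilin than MOPS. Test that suspicion here by running 100 mM MOPS alone, accepting slightly greater drift, beside MES and unbuffered flasks, all starting at pH 6.5. If MES is responsible, MOPS should yield more. Measure pH and products every 12 hours for at least three days, since surfactin can appear late and mycosubtilin can dwindle.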